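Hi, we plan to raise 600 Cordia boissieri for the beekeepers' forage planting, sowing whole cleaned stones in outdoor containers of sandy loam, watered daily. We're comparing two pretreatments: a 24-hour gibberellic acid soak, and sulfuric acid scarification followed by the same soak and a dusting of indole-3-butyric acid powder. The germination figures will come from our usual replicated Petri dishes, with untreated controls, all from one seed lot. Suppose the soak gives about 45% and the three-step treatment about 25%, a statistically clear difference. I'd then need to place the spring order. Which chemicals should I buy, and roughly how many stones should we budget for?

Let's start with the arithmetic. For 600 seedlings we need about 1,330 stones at 45%, or 2,400 at 25%. A stone can hold several seeds, but if we score and sow whole stones, extra seedlings are a bonus. Replication and a single seed lot make chance and provenance poor explanations for the gap, so we can trust the ranking in dishes.

Will it hold in containers? Gibberellic acid can make seedlings leggy, but both treatments receive it. Sulfuric acid can injure embryos as well as weaken the stone, and that damage would follow the seeds outdoors. If it explains the gap, the simple soak wins in both places.

However, the three-step stones also carry indole-3-butyric acid, an auxin that inhibits root elongation at high concentrations. In a dish, the powder sits in a few millilitres of undrained water, against the very radicle whose emergence we score. In sandy loam watered daily, it can wash off, bind to soil and degrade. Any residual acid would also be diluted. We could therefore be penalizing this treatment for an exposure the nursery plants would largely escape, while hiding a real benefit of scarification. Untreated controls cannot separate that from embryo injury, and more dishes would only repeat it.

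There is thus a real risk that the gap shrinks or reverses outdoors, and we should hold the bulk chemical order. We buy gibberellic acid, which we need either way, and only enough sulfuric acid and auxin powder to compare both treatments in the actual containers under daily watering. Emergence there decides the rest. Guessing that three quarters of germinated stones give plantable stock, we provisionally budget 1,800 stones, with an option on about 3,200 in case the better treatment manages only 25% in soil.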